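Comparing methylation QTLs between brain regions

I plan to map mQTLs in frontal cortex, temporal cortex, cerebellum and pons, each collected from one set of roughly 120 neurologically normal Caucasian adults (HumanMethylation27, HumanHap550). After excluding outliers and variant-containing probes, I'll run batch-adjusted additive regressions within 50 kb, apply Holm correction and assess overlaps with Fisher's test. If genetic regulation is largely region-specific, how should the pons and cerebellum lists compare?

A methylated cytosine in the pons or cerebellum passes through the donor's death, hours of cooling, dissection, freezing and extraction before it meets bisulphite. Could its state change along the way? Within minutes of circulatory arrest, oxygen and ATP fall. Oxygen-dependent demethylation stalls, the methyl donor is no longer replenished, and no replication dilutes the mark. Over the following hours, RNA and proteins deteriorate, but the covalent methyl group persists, as does the neighbouring genotype. Erasing a strong mQTL would require substantial methylation changes, which are unlikely in ordinarily preserved tissue.

That cytosine also shares its donor's history with its counterpart in the other region. A chance association between genotype and, for example, age could therefore appear in both lists. However, it would have to survive Holm correction across hundreds of thousands of pairs. With reasonably calibrated regressions, very few false associations will do so, far too few to manufacture extensive sharing. Common donors mainly help by matching allele frequencies and sample sizes.

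If regulation is largely region-specific, the pons and cerebellum lists should therefore be mostly different, with shared pairs forming a small fraction of each. Fisher's test may still be significant, because chance overlap is tiny and even a shared minority would exceed it. The informative results are the proportion shared and the effect sizes: strong associations in one region should generally have much smaller or near-zero slopes in the other, rather than similar slopes that narrowly miss the threshold.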